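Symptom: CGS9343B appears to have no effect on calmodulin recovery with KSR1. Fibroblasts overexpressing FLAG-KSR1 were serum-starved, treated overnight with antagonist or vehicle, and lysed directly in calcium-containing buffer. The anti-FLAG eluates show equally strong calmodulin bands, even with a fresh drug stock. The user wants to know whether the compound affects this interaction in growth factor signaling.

Likely cause: The experiment omits the event that the drug blocks. Resting binding is insensitive to CGS9343B. EGF rapidly dissociates the pair, and the antagonist prevents this, so expect a stronger band than vehicle only after stimulation.

Remedy: Add 100 ng/ml EGF to drug-free cultures for 0, 1, 5 and 10 minutes to locate complete dissociation. Use that time in a design crossing vehicle or antagonist with EGF or no EGF, performed independently at least three times. Maintain 1 mM calcium through the washes. Hours of precipitation need not erase the contrast.

Readout: Scale each calmodulin/KSR1 ratio to unstimulated vehicle. Stimulated minus unstimulated should approach −1 when dissociation is complete and 0 when it is prevented.

Controls: Verify receptor phosphorylation, cell viability, input levels and basal MEK and ERK association. Assess membrane ERK activation separately, as it can fall while the complex persists.

Limits: Support comes from a single antagonist and overexpressing line, and does not establish direct stabilization. Confirm with another chemical class and endogenous protein.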